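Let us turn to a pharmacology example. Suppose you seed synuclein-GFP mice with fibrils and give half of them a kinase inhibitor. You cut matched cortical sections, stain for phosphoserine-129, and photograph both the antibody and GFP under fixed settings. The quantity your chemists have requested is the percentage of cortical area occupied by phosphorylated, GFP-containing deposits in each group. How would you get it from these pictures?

You would overlap the two masks, just as you expect. That rule causes trouble when we count deaths, because the occasional deposit lacking phosphoserine-129 often lies in a dying cell. But listen to the request: the chemists want phosphorylated deposits. An unstained one falls outside their quantity by definition, and no death rate is being estimated.

So fix your thresholds using unseeded controls, hide the treatment labels, and divide double-positive area by the cortical area sampled. Average the sections within each animal, and then compare the groups.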